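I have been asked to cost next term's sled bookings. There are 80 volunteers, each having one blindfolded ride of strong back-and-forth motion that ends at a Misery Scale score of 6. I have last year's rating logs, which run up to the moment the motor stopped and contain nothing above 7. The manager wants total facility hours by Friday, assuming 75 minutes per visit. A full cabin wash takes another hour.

My total depends on how many washes we need, and those logs cannot tell me. People can vomit within seconds of first feeling nauseated, just after the record ends. Stopping at 6 therefore means budgeting for it.

At roughly 6–25% per ride, I get five to twenty people retching or vomiting. I will cover the upper figure, adding 20 hours to the basic 100, and flag the risk for the consent form. That range is poorly established, so we should log recovery too and revise the booking from our own counts.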